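A fly neurobiologist would naturally assume that failing nerves shrink. In ageing mutants that fly badly, however, branches often hold their length or extend while terminals lose synaptic proteins. The membrane stain shows sound and unsound terminals alike.

Virologists meet something similar with interfering influenza particles, made to suppress infection. Batches with equal counts can differ greatly in potency, probably because some particles lack the interfering genome segment. In both cases, what is easily measured includes things that cannot do the work.

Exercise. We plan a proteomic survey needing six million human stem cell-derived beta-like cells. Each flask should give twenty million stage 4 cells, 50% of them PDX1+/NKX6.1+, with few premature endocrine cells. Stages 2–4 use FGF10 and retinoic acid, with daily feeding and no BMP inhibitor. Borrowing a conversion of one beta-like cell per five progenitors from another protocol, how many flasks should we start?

Solution. The arithmetic gives three, but it treats a precursor's label as a promise of its product. Since a label can stay normal when a subsequent step is blocked, such forecasts tend to be too generous. The double-positive cells match the stained branches or counted particles, and conversion matches synaptic health or potency. Three flasks could fall far short.

The number cannot yet be calculated. Protocols with similar double-positivity can give robust endocrine induction or almost none, and without BMP inhibition the progenitors may conceal an intestinal program. Few premature endocrine cells tell us nothing reassuring.

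Run a pilot, and determine what proportion of PDX1+/NKX6.1+ cells express CDX2. If many do, compare the recipe with one containing 50 ng/mL Noggin during stages 2, 3 and 4. Do not simply subtract CDX2+ cells and recalculate, because negative cells need not be competent: early, brief LDN193189 lowers CDX2 as well, but only Noggin raises output. Complete endocrine induction, and divide six million by the measured C-peptide+/NKX6.1+ yield per flask, allowing for harvest losses.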